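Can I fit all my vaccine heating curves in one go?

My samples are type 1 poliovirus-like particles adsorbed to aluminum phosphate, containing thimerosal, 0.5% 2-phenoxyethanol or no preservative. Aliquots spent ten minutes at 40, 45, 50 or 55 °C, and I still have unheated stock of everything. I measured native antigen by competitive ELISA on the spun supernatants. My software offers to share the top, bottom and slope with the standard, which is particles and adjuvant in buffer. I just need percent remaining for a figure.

A quick global fit could credit your thimerosal samples with antigen they have lost. Thimerosal is soluble, so it follows the free antibody onto the coated plate. There it can pull down the upper plateau and alter the slope, possibly by damaging the coating or antibody. Your software would treat the weaker signal as stronger competition. The size of the error is not established, and normalizing to unheated results afterward may not remove it.

Share parameters only within a formulation, using its own unheated material. If that was missing from your plates, rerun as follows.

1. Optimize coating and antibody by checkerboard, and cover the full curve with dilution steps of about 1.5- to 2.2-fold.
2. Overlay unconstrained curves for your three unheated stocks. Your level of 2-phenoxyethanol will probably look like the plain stock. Curves that coincide can use a common standard.
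3. Beside each heated set, run a 4 °C control with the same particles, adjuvant, buffer and preservative, diluted the same way. This step matters most, because the control then carries the same amount of thimerosal at every dilution.
4. Mix suspensions 1:1 with casein containing 0.05% Tween-20 and block for one hour. Make the dilutions, add antibody and rotate at 4 °C overnight. Centrifuge for three minutes at 1,600 × g and assay the supernatant.
5. Model each control's optical density as bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. Lock its top, bottom and slope for the corresponding heated samples.
6. Plot 100 × control EC50/heated EC50.

Before trusting the figure, check that the locked shapes fit. Each formulation should recover known dilutions at 80–120%, with relative standard deviations of 20% or less. Expect quantification to give out somewhere around a quarter of nominal concentration, and determine your own limit. Put all three formulations in one run so that daily variation does not pass for a preservative effect.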